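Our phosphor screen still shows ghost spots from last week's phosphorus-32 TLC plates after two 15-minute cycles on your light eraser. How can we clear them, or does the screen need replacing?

The screen probably doesn't need replacing. Intense phosphorus-32 spots can outlast normal erasing, so check that all the eraser's lamps work, erase for an hour and rescan. Repeat if the spots are fading.

Then leave the screen in the dark overnight, away from its usual cassette, and scan again. Spots that return strongly suggest radioactive contamination, which light cannot remove. Check the screen and cassette with a Geiger counter, and clean with screen cleaner and a lint-free cloth, treating the wipes as radioactive waste.

Stubborn contamination will halve every 14 days, and you can use an unaffected area meanwhile. Replace the screen only if it is damaged or persistent spots interfere with quantification. For future runs, dry and wrap the plates, and shorten exposures that saturate.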